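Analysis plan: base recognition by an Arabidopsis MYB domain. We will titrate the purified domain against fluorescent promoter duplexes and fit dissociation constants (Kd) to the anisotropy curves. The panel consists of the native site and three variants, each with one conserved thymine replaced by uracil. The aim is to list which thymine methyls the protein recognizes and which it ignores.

Wherever uracil barely shifts Kd, we will measure two further duplexes side by side, with C:G and 5-methyl-C:G at that position. Clearly tighter binding to the methylated duplex will count as support for methyl recognition, though not as proof of contact, since methyls also influence stacking and DNA shape.

The uracil panel alone could put a position on the wrong list. At one operator position, purified phage 933W repressor binds uracil almost as well as thymine, yet its footprint changes sharply, and methylating a cytosine there tightens binding about fivefold or more. How widely this applies to other proteins is not established, so we will test the MYB domain directly.

To look for an altered complex, we will label the thymine, uracil and methylcytosine duplexes at one end of one strand and digest each with DNase I, both free and saturated with protein. Differences confined to the bound samples will indicate a changed complex.

Any position with only an unchanged uracil Kd will be listed as having little net affinity change, with recognition unresolved.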